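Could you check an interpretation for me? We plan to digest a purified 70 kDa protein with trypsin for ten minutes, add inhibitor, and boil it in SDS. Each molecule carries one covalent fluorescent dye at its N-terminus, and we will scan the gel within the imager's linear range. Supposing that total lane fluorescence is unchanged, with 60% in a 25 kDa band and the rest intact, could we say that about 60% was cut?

Most people would ask whether digestion continues during sample preparation, but your inhibitor deals with that. What made me pause is that you are treating the brightness of a long chain and a short one as a count of each. That fails when the two give different signals per molecule. On a Western blot they can, even with the whole epitope in both, so cleavage appears greater or smaller than it is. Nobody has established why.

That problem, however, arises in detection by blotting, and you use neither a membrane nor an antibody. You read the dye in the gel itself. Every intact molecule carries one dye, every cut molecule leaves one labelled fragment, and the unchanged total indicates that no appreciable signal has gone missing.

So yes, about 60% would have been cut. Subtract background, divide the fragment's fluorescence by the sum of both bands, and report that fraction.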